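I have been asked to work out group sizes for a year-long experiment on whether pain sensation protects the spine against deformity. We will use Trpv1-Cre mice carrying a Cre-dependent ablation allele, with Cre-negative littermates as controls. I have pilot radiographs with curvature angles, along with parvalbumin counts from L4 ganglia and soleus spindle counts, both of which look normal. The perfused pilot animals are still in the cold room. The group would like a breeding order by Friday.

The power calculation is easy, but the experiment only speaks to pain if the spine still has its position sense. Trpv1 is expressed in some embryonic proprioceptors, so this Cre permanently marks cells that supply back muscles and contact median motor column neurons. Proprioceptors differ molecularly by muscle target, and the soleus cannot vouch for the back.

Nor can L4. Pooled loss equals a subtype's share times the fraction killed. Back-type cells are roughly a tenth of proprioceptors there and 60% at mid-thoracic levels, so killing half would lower the counts by 5% and 30%. Before ordering mice, I need the following from both genotypes.

1. I will collect T6-T9 and L3-L4 ganglia separately and count parvalbumin neurons per ganglion, adding Runx3 to exclude cutaneous mechanoreceptors.
2. I will stain matched regions of erector spinae and soleus for VGLUT1 and neurofilament. I want absolute numbers of innervated spindles and tendon organs, because percentages miss spindles that never formed.
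3. I will stain thoracic and lumbar cord for VGLUT1 and ChAT, counting boutons on motor neuron cell bodies and proximal dendrites. The median column (back) and lateral column (limb) get separate scores, and lumbar sections contain both.
4. If counts are ambiguous, I will combine parvalbumin with in situ probes for Tox (back), C1ql2 (abdominal) or Gabrg1 plus Efna5 (limb). These are embryonic and newborn markers, so I must try them in adult controls first.

A separate reporter cross will give the labeled fraction at each level, and hence the loss to expect. How many cells actually die, and whether that alters posture, is not established.

If back endings and median column boutons fall while their limb counterparts hold, no group size will let us attribute curvature solely to missing pain. I would then propose adult ablation that depends on current Trpv1 expression.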